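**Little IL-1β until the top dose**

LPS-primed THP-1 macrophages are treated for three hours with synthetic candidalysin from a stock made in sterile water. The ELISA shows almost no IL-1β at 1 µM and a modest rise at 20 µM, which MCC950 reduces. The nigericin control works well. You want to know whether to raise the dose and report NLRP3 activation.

Remake the stock first. In water, candidalysin can remain largely as microparticles, which understate its activity and can themselves activate NLRP3 when engulfed. Adding DMSO afterwards will not clear them. Dissolve fresh powder in neat DMSO at 1 mM (302 µL per mg of net peptide). Test around 1 µM and below, with 1% DMSO in treated and control wells. Inspect working dilutions at 200× for particles, then repeat the MCC950 test. Inhibition confined to the particulate preparation suggests an artefact. Results vary between laboratories, so compare both stocks on your cells.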